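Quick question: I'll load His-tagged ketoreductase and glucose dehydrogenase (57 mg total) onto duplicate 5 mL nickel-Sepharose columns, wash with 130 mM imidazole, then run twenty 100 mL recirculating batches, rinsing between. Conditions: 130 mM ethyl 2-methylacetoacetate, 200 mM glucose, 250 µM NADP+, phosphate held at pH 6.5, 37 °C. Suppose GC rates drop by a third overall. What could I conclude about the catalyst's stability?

We're comparing batch twenty with batch one, so let's ask what differs besides the enzymes' age. With fresh substrate and NADP+, controlled pH and rinses between batches, cofactor decay and product inhibition should largely reset. A constant GC response factor cancels too.

The amount of bound protein might not cancel. We pass 400 column volumes of reaction mixture over each column, at a pH slightly low for His-tag binding, while making gluconate, a weak metal ligand. For leaching to explain the drop, we would need to lose about a third of the limiting enzyme, or roughly 19 mg if both left equally from a 57 mg load. But whatever remains after 130 mM imidazole is tightly held, and glucose dehydrogenase is typically multimeric, so it can attach through several tags. We are also well below the resin's usual capacity, leaving free sites for rebinding, and gluconate competes poorly with the resin's chelator. Some leakage is plausible, but gradual inactivation at 37 °C in concentrated ketoester seems the likelier main cause.

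The other thing that may not cancel is spare capacity. Our rate reflects two coupled enzymes plus transport into the beads, so an enzyme present in excess could decay considerably without showing. That prevents us from assigning a lifetime to either protein, but the rate still measures what the column delivers, provided we keep flow constant and sample before conversion levels off.

We can conclude that the immobilised system has useful operational stability, keeping about two thirds of its rate after twenty batches under these conditions. That is an average loss of roughly 2% per batch, whatever the mechanism. If we also want to attribute the loss, we can measure protein in the pooled effluent, then elute the used column and compare each enzyme's specific activity with its starting value.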